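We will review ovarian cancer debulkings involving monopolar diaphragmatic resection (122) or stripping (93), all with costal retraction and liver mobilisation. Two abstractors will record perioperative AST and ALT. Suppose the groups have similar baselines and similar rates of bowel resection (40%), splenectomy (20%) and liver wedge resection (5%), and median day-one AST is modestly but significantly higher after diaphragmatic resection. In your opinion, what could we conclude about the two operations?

Liver wedge resection releases AST, but to explain the difference it would need to be concentrated in one group. Here it involves about six and five patients, the same small proportion of each, and would barely move either median. Bowel resection, splenectomy and baseline values are also balanced, and everyone undergoes retraction and liver mobilisation. AST comes from cut or cauterised muscle as well as liver, so your ALT results will help identify its source.

You could conclude that diaphragmatic resection is associated with modestly higher day-one AST than stripping, consistent with somewhat greater tissue injury at operation.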